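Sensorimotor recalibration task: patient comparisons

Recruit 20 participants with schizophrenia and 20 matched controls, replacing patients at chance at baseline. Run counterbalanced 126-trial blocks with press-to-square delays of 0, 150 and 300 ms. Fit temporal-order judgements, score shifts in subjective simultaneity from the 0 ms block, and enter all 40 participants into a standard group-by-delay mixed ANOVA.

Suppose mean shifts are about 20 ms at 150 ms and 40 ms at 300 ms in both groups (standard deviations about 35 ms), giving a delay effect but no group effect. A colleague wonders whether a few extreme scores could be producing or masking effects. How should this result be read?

Your colleague's question is easiest to judge by following a score from the button press onwards. Each press and square yields an order judgement, and lapses or guesses enter alongside real percepts. Replacing patients at chance removes the flattest baseline curves, although it also leaves those patients outside your conclusion. The fit then reduces each block to a midpoint, setting aside the slope, and this is where someone who tires in a later block could acquire a wild value. Subtracting the 0 ms block removes stable bias but passes its noise into both shifts. Finally, the ANOVA averages everyone, including any poor fits.

Could a few such values produce the delay effect? Your standard deviations say no. For three people to supply a 40 ms mean among 40 participants, each would need a shift of about 530 ms, giving a standard deviation near 140 ms. You have 35 ms. The standard error is about 5.5 ms, so the two mean shifts lie roughly 3.6 and 7 standard errors above zero.

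Could they mask a group difference? One score lying 100 ms from the rest moves its group's mean by 5 ms, and two such scores would consume most of that group's variance. They could blur a small difference, but hiding a large one would take several extremes conveniently cancelling it. A plot of individual shifts and fits is enough to check.

I would read the result as it stands: both groups recalibrate, more at the longer delay, with no evidence that patients differ. Keep all 40 in the analysis. The group difference at each delay has a 95% interval of roughly ±22 ms, so report that and avoid claiming equivalence, since a moderate difference remains possible among patients able to do the task.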